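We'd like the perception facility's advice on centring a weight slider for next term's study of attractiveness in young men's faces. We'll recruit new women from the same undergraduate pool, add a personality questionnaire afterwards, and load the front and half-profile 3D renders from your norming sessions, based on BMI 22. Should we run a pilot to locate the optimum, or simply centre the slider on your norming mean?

People usually worry about new raters, but yours come from the same pool, and comparable groups tend to agree within a couple of tenths of a BMI unit.

The more serious question with any inherited estimate is whether the method travels with it, because its error bars exclude the effect of choices that never varied. With faces, presentation is such a choice. Two-view 3D gives optima about 1.4 units heavier than frontal photographs, for reasons unknown, so a photographic mean would centre a 3D slider too low.

That error requires a change of format between the norms and the new task. You are loading our own renders, so the views, rendering and landmarks are identical, and the questionnaire comes too late to influence the settings. Skip the pilot, centre the slider on our mean, and spend those participants on the study itself.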